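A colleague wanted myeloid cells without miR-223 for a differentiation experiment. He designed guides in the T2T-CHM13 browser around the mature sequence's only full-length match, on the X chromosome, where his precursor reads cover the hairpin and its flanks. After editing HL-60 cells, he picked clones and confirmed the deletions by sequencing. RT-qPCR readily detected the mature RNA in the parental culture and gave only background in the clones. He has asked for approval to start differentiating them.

This work is sound, and he can proceed.

The question for a reviewer is whether the deleted hairpin was the only place that could make the RNA. Doubt arises with short sequences annotated on older genome builds, which left out most ribosomal DNA. Both miR-1275 and miR-4466, for instance, have chromosome 6 annotations and additional matches in transcribed ribosomal repeats. For RNAs like those, one searches a complete assembly with the mature sequence and regards every hit as a possible source. Whether the repeats actually deliver mature microRNA is contested between laboratories, so anyone editing such a gene should measure what remains in their own clones.

Here the design was already based on a complete assembly, and it contained just one full-length match. The precursor reads tie production to that same place. The drop to background is therefore what an ordinary microRNA knockout should show, and it can be taken at face value.

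I see no reason to request ribosomal realignment or nascent RNA profiling. He should differentiate the clones alongside parental cells.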